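Flow cytometry is used to measure how much of the receptor Siglec-1 a cell carries. With one antibody, however, the reading climbs when surface sialic acids are removed. These sugars probably obstruct the antibody, so better access passes for extra receptor.

Similarly, an antibody assay for the bacterial glycolipid lipoarabinomannan becomes more sensitive after alkali strips off its esters, which probably sit on the binding sites. Both assays can give different answers for the same amount of target.

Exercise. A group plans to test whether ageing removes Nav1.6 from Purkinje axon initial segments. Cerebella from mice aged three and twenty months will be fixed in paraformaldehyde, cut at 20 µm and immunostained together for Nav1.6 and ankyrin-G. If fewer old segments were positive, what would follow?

Solution. Here too, quantity is inferred from binding to a modified target. Fixation probably conceals sites on the channel, much as the sugars and esters are thought to, and processing tissues together does not ensure equal concealment. Old segments might simply be harder to stain.

That is only a suspicion for ageing, but apparent mutant deficits can disappear when glyoxal is combined with a better antibody. Neither loss nor lower levels would follow without restaining. Instead of stripping these sections, prepare new mice with 3% glyoxal, 0.75% acetic acid and 20% ethanol, pH 5.0, postfixing overnight. Select an antibody that labels nearly all young segments. Replace ankyrin-G, which is confusingly plentiful in the granule layer, with Kv1.2, which marks the pinceau around each segment. Verify pinceaux at both ages, and recount per animal.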